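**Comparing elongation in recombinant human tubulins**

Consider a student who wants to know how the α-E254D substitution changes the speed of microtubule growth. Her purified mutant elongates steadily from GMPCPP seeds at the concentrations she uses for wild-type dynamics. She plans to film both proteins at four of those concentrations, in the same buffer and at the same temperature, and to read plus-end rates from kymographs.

Some assembly-favoring tubulins, though active, give no usable seeded growth where wild type grows. Those call for a search at lower concentrations and, if that fails, an attempt at blending with wild type. Here, however, E254D already elongates steadily in the wild-type range, so neither is needed. Adding wild type would only make it harder to attribute a rate to the mutant. The student should proceed as planned, measuring each protein pure at the four shared concentrations and comparing their rates directly.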